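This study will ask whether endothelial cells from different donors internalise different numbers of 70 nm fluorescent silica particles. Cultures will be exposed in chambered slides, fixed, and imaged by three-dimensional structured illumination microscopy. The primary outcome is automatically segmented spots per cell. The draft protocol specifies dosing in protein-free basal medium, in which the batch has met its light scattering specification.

Dosing will instead use medium containing 10% serum for every donor. Light scattering cannot reveal the micrometre-sized aggregates that silica may form on membranes under protein-free conditions. These can saturate a camera and resist segmentation, while shorter exposures would sacrifice faint single particles. Dispersion will therefore be accepted only from images of exposed cells. As the approach is unverified for this cell type, one preliminary chamber per donor must show distinct spots without large surface deposits. Otherwise, the common dose will be reduced. Conclusions will apply to uptake with serum.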